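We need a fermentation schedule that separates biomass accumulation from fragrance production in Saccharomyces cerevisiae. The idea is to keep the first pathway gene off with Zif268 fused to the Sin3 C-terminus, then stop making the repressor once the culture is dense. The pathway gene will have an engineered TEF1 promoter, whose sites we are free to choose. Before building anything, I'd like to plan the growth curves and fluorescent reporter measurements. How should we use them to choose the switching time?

Change the repressor to TetR–Tup1 before collecting any timing data. Zif268 fused to the Sin3 C-terminus can cripple growth even at moderate expression, and your scheme needs it present just when biomass should accumulate. If, as seems likely, it shuts down growth genes at unintended sites, rearranging the pathway promoter will not help. TetR fusions allow normal colony growth, and Tup1 represses more completely than the Sin3 fragment.

Insert four tet operators into your TEF1 promoter and build a matching reporter. Expressing the repressor from the HAC1 promoter on a centromeric plasmid is one setup that works. Expect over 100-fold repression compared with the same promoter without repressor. Examine single cells, because just under a tenth stay brighter, and such cells could start production early.

Tetracycline now provides the switch. Confirm that 50 µM restores expression across the population, and measure how long that takes in your fermentation medium. Record a growth curve for the rebuilt strain, then schedule the addition that far ahead of the density at which you want production to begin.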